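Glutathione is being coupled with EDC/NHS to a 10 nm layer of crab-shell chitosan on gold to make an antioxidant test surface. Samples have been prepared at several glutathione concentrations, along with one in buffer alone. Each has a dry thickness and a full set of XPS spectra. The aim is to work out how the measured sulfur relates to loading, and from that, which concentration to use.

XPS sums sulfur from every source:

S(total) = S(grafted) + S(gold-bound) + S(other).

Gold intensity falls roughly as exp(−d/λ) at normal emission, where d is thickness and λ is the electron attenuation length. If excess thiol displaces chitosan, as it apparently can, d falls, gold rises, and sulfur can increase without more grafting. The first two changes are detectable before gold-bound sulfur is.

Therefore, first reject samples thinner than the buffer control, checking for increased gold, and any showing 162 eV thiolate. Among the rest, choose the lowest concentration where S(total) × the 164 eV fraction plateaus.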